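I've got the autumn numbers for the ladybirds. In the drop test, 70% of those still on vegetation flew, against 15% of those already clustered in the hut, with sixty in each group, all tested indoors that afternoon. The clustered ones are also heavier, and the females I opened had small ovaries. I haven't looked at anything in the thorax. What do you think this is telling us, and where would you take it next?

The clustered ladybirds are probably in diapause, with reserves laid down, ovaries arrested and the urge to fly suppressed. The difference is convincing, but a drop test cannot separate unwillingness from muscle reduction or the burden of extra weight.

I would next dissect about 15 per group, scoring flight muscle size, fat and ovaries, and noting sex, weight relative to body length and whether each flew. Full muscles in non-fliers would point to reluctance, and thin ones to regression.

Meanwhile, keep some clustered beetles at 22 to 25 °C with aphids and 16 hours of light, retesting after two days and then weekly. Recovery within days favours reluctance, while weeks could mean regrowth or diapause ending. Test them singly with identical handling, as disturbed ladybirds often play dead.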